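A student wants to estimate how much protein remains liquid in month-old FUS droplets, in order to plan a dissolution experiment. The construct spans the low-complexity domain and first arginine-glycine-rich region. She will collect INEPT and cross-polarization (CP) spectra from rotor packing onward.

1. Start by fitting each signal separately. Why does this matter?

This fragment shows solid within hours of packing and spinning, yet INEPT sharpens and strengthens for weeks, even beyond the CP plateau. Aged INEPT divided by fresh could therefore suggest over 100% liquid.

2. What should she check?

Findings vary among labs, so she should compare her own referenced integrals across ages. If INEPT grows, she should examine the rotor contents for fragments on a gel.

3. What should she report?

Uncalibrated intensities are not amounts. She should report two trends and measure the liquid fraction with a calibrated assay.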